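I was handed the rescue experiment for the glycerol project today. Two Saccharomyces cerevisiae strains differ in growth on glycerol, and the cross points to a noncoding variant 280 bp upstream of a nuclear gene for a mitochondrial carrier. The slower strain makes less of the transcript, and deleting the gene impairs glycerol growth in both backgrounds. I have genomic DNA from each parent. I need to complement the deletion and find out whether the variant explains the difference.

My first decision is how much DNA to clone. In a worm, a causal variant outside the gene would make me consider overlapping clones with tens of kilobases on both sides, because mapping misses distant elements that the strains share. But this is budding yeast, where regulatory sequences generally act within several hundred bases of the promoter. The variant sits in an ordinary promoter position, so a compact clone is appropriate.

I will amplify the gene from each parent with about 1 kb upstream and 300 bp downstream, put both versions in the same centromeric vector and sequence them. I will also swap just the variant in each direction.

All four plasmids and the empty vector will go into one deletion strain, after I check that it retains its mitochondrial DNA. I will measure glycerol growth and transcript levels in at least three independent transformants each. If both follow the variant, I will confirm the effect by editing it at the native locus.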